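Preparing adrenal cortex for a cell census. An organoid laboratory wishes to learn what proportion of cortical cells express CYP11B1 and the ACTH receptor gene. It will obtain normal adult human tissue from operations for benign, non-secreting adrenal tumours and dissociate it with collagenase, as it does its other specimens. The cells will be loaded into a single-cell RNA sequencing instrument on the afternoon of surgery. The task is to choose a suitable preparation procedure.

The standard preparation for fresh tissue is appropriate. Adult human adrenocortical cells need special treatment when they are to be expanded as organoids, because in Matrigel they grow adherently and are mostly lost at passaging. Here they are captured and lysed within hours of surgery. They never have to multiply or be retrieved from a gel or culture plate, so that difficulty cannot arise.

Transport the specimen in cold medium, trim away the fat, and mince the cortex into pieces of 2–5 mm³. Digest these in 500 µL of collagenase I at 1,000 U/mL for 30 minutes at 37°C. Quench with 10% FBS, pass the digest through a 70 µm filter, and wash the cells. Remove red cells and debris as for any surgical specimen, count the viable cells, and adjust them to the concentration the instrument requires.

After sequencing and routine quality filtering, identify the cortical clusters by NR5A1 and related markers, and calculate the fraction in which each gene is detected. The laboratory should use its ordinary dissociation workflow and load the cells that afternoon.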